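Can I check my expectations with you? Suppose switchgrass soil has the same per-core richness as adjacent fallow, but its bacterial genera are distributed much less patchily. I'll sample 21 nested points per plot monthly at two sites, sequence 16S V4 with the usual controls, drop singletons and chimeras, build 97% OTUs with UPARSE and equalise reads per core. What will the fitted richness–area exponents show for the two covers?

A bacterium in a soil aggregate is counted if its DNA survives coring, transport and extraction and is then sampled by the sequencer. After coring, it meets altered oxygen, moisture and temperature, and may change its transcription within minutes. Its 16S gene stays the same, however, and appreciable population shifts generally take much longer. With ordinary chilling and prompt freezing, the record of where it lived should survive. Handling would have to reshape one cover's community far more than the other's to reverse the comparison, which is unlikely.

Its sequence is next merged with close relatives at 97% similarity. If those relatives occupy different patches, clustering hides their turnover, tending to lower the exponent relative to exact variants. Reversing the comparison would require switchgrass to have much more fine-scale turnover within its evenly spread genera than fallow has within its patchy ones. That is possible, but nothing given suggests it. These OTUs are generally at or below genus level, so a patchy genus necessarily has patchy members, and the same clustering applied to both covers should preserve a strong contrast.

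Finally, a rare cell may be present but missed. Pooling cores adds reads and recovers such taxa, giving a positive slope even in uniform soil, while removing singletons trims that tail. With matched core numbers, depth and per-core richness, this contribution should be broadly similar between covers. It is more likely to dilute the contrast than to reverse it.

Both exponents should therefore be small and positive, with switchgrass lower than fallow. The curves start at about the same richness, but each added switchgrass core repeats more of the taxa already found, whereas fallow cores keep entering new patches and reach a higher plot total. The lower exponent indicates less spatial turnover, with its numerical value specific to this OTU definition and sequencing depth.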